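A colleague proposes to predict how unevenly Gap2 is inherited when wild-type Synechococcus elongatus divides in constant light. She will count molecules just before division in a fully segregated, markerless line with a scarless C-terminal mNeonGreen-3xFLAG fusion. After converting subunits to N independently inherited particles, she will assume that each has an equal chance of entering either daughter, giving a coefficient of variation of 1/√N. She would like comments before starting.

Rescale the count to wild-type abundance before calculating the noise. Gap2 bearing this tag is about half as plentiful as the native enzyme under these conditions. With particle size held fixed, using half the true N overstates the coefficient of variation by about 1.4-fold and its square by twofold. Imaging more cells will not remove that bias.

The appropriate expression is √(r/N), where r is Gap2 abundance in the tagged line relative to wild type. To obtain r, she should culture both strains in parallel, with biological replicates, and run lysate dilutions on blots probed for native Gap2. Shared peptides measured by mass spectrometry will do if she lacks an antibody. Total protein should be the reference, since tagging Gap2 pulls Prk down too. Should r prove close to one, her original formula stands.

For the proposal, she can use 1/√(2N) as a working prediction, showing a band from r = 1 to r well under one half. I recommend proceeding on that basis and measuring r before she publishes a wild-type noise value.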